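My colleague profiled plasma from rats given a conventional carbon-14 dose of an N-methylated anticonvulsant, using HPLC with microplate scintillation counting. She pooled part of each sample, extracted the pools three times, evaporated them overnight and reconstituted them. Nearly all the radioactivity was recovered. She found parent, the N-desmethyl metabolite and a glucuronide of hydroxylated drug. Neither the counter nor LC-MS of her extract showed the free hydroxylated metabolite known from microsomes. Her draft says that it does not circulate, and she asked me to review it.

The draft needs one more experiment, which is LC-MS of plasma that has barely been processed. An N-hydroxymethyl metabolite can lose formaldehyde during a long workup and become the N-desmethyl compound. Its label is then counted in a peak everyone expected, so recovery stays high. This holds for scintillation counting just as for accelerator mass spectrometry. Her two detectors agree, but both examined the same extract. The glucuronide is another reason to look, although it does not prove that its precursor circulates.

I recommend the following steps.

1. Set aside unpooled, untouched frozen aliquots covering the profiled times.
2. List all metabolites known from incubations and earlier dosing, together with their plausible breakdown products.
3. Thaw the aliquots and perform a single cold protein precipitation with no drying. Inject promptly on a high-resolution instrument, alongside the full extract. Search for every candidate, including parent plus 15.995 Da and parent minus 14.016 Da, and confirm retention times and fragments.
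4. Divide each metabolite signal by the parent signal and compare preparations. Disappearance after full processing points to an artifact. Test conversion by adding microsomal incubate to blank rat plasma and preparing it both ways.
5. If validated assays exist, divide assay AUC by radioprofile AUC over the same interval, separately for parent and the N-desmethyl metabolite. A distinctly lower ratio for the metabolite suggests inflation. Similar ratios cannot exclude conversion that is small or common to both methods.
6. Describe anything found only in fresh aliquots as circulating but unquantified, and its product as a possible sum of both. Quantification needs a calibrated, stability-controlled assay.

Documented experience with this loss is limited, and we should not assume that it occurred or that evaporation caused it. Until she has made the comparison, her sentence should read "not detected in processed extracts."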